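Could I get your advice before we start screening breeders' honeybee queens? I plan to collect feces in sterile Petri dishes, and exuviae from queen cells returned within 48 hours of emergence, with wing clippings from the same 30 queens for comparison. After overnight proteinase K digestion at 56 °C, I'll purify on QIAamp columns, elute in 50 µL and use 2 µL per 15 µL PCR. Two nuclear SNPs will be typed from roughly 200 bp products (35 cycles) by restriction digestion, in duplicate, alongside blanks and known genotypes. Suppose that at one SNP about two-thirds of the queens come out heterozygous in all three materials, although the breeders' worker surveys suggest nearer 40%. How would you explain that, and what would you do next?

I'll start with the DNA. Feces and exuviae offer little, some stays on the column, and only 4% of the eluate enters each PCR. But scarcity causes failed reactions or lost alleles, giving too few heterozygotes, and these samples typed consistently. Worker DNA could add an allele to exuviae, but would hardly reproduce the same calls in wings.

Next I follow the amplicon into the digest, which all three materials share. Product left uncut makes a cuttable homozygote look heterozygous. With 40% heterozygotes, I'd expect roughly 52% and 8% homozygotes, so general partial digestion would give about 92% or 48% apparent heterozygotes. Reaching two-thirds would need selective failure in the same queens across materials and duplicates, which seems unlikely if my cuttable homozygote control digests completely.

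Finally I reach the count, 20 against an expected 12. That would be surprising for unrelated queens, but breeders graft sisters from a few mothers, and a homozygous mother mated mostly to drones carrying the other allele produces mostly heterozygous daughters.

So I'd read the genotypes as real, most likely reflecting family structure or selection. I'd check that digestion control, group the queens by mother and breeder, and Sanger sequence several heterozygotes and homozygotes. If those agree, I'd start screening.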